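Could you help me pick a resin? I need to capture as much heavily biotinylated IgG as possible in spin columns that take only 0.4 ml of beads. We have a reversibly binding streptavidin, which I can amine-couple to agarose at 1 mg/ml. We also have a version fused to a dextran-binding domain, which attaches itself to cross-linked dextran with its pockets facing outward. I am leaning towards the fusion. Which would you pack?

The usual choice is the oriented fusion, but that ignores how little ligand the beads may hold. Dextran can saturate so sparsely that amine-coupled agarose binds about twice as much per millilitre, despite its damaged sites.

Convert each loading to nmol of tetramer per ml, using the whole fusion's mass where applicable. Multiply by IgG molecules bound per tetramer, initially assuming 1 for agarose and 1.5 for the fusion. Pack whichever scores higher, probably agarose. Evidence across targets is thin, so confirm by overloading a column at your actual contact time and subtracting unbound protein from input.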